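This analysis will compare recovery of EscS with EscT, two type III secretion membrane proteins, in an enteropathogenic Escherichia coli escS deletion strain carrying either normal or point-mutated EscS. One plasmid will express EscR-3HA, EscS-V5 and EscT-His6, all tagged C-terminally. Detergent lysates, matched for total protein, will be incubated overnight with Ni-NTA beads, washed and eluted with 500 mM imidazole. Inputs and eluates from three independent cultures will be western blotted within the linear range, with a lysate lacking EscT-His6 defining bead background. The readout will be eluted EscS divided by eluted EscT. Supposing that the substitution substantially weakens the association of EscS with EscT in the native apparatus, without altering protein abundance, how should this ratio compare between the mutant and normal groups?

The ratio should be lower in the mutant. EscT is captured directly through its His tag, whereas EscS reaches the eluate by staying associated with it. A substantially weaker association means less EscS survives the overnight incubation and washes, while EscT recovery stays similar. We will subtract the EscS signal in the bead-background control, divide by eluted EscT, and express each mutant value relative to the normal sample on the same blot. The inputs will confirm equal abundance.

The tags could undo this if they disturbed packing so badly that normal EscS no longer made its usual contacts. Both groups would then sit near background, or show similar nonspecific association. That requires a severe effect, however, and these are short peptides added at the chain ends, leaving the membrane helices intact. Both groups also carry the same three tags, so a modest cost to assembly would lower recovery in both without reversing their order. Only the substitution differs between them, and nothing in the design gives particular reason to expect the tags to mask it.

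The straightforward prediction therefore holds: normal EscS should co-elute clearly above background, and the mutant should give a lower EscS/EscT ratio across the three cultures, approaching background if the defect is severe. We will read that drop as weakened association with the EscT-containing complex, without treating its size as a fold change in affinity.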